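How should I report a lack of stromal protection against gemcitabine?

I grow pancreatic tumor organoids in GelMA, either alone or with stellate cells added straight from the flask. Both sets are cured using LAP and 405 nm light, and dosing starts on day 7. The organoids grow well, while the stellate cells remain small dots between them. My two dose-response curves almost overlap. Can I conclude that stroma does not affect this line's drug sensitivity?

That conclusion requires living stroma at the time of dosing, and those dots may be dead cells. Stellate cells can tolerate LAP or violet light separately yet die from a modest dose of the two together, presumably because of the radicals produced. Organoids can grow through the same exposure, so their health offers little reassurance.

Begin with live/dead imaging of undosed co-cultures, looking specifically between the organoids. If many stromal cells are dead, rebuild the model. For the last two hours before harvest, keep the stellate cells at 37 °C in medium with 5 mM N-acetylcysteine from a neutralized stock. Remove it with three PBS washes, detach the cells, combine them with the organoids in precursor, and crosslink without delay. The organoids need no pretreatment. Keep the antioxidant out of the precursor, where it can interfere with curing, and feed with ordinary medium.

Some cells will still die, so confirm a viable stellate network on day 7 before repeating the curves. Protection beyond a week is not established, so check stromal survival at your endpoint too.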